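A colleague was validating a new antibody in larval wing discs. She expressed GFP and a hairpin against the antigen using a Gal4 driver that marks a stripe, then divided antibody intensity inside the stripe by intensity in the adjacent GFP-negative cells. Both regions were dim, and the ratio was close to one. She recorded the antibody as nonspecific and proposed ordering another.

That verdict is premature because the neighboring cells may also have lost the antigen. Gal4 can drive effective RNAi where GFP is invisible, probably through weak or earlier activity. In the ovary, c587 depletes reporter-negative cap cells along with escort and early follicle cells, even with 18°C rearing and adult warming.

Her driver needs its own map. She should stain driver-only discs in parallel, match regions anatomically, and divide background-subtracted knockdown intensity by the control value separately inside and outside the stripe. Loss in both would suggest broad knockdown and a working antibody.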